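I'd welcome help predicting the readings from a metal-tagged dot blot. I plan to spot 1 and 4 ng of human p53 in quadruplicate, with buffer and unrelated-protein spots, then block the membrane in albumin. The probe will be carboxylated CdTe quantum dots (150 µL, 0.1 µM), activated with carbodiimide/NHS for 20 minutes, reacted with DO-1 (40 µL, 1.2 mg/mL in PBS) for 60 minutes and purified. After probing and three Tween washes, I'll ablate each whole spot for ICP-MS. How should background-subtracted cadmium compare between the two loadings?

Cadmium counts should follow the number of quantum dots retained, so the main question is whether there is enough probe for binding to stay proportional to p53. At about 44 kDa, your spots contain roughly 23 and 92 fmol, or about 0.46 pmol across all eight. You start with 15 pmol of dots, roughly a thirtyfold excess, so even substantial purification losses should leave plenty.

The coupling uses 48 µg of antibody, roughly 320 pmol, or about twenty antibodies per dot. Some will probably remain uncoupled, and any that survives purification could occupy epitopes without contributing cadmium. However, both loadings meet the same probe mixture, so this competition would lower both signals by about the same fraction. It would cost sensitivity while leaving the ratio intact. The cadmium content per dot and the fraction of antibody that remains active cancel in the same way.

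A few nanograms is also well below the binding capacity of an ordinary membrane spot, and ablating each spot completely accounts for differences in diameter or uneven drying. Your buffer spots supply the background to subtract, while the unrelated protein shows any nonspecific sticking.

Expect the 4 ng spots to give about four times the background-subtracted cadmium signal of the 1 ng spots, with somewhat greater relative scatter at the lower loading.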